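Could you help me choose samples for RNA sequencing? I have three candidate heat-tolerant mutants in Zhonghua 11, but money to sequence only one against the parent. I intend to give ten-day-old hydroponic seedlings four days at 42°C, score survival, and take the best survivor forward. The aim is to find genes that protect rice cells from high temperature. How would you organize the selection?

Your best survivor could simply be the best at saving water, which would send the sequencing budget after the wrong trait. In this assay, shoot dehydration helps kill seedlings despite their submerged roots. Saturated air improves the parent's survival and cuts a water-conserving mutant's advantage.

First, run all three mutants and the parent at 42°C in both 65% and 100% relative humidity, for three and four days. Replenish the solution daily, log leaf and solution temperatures to catch unequal heating, and score survival after ten days of recovery. If the humid groups nearly all live, lengthen the exposure, since that ceiling would hide real differences.

Second, sample spare plants through 36 hours, as water differences can take a day to appear. Weigh leaves fresh, after an overnight soak (turgid), and after drying. Relative water content is 100 × (fresh − dry)/(turgid − dry).

Then sequence the mutant that best keeps its advantage in saturated air with leaf water similar to the parent's, collecting its RNA under that condition.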